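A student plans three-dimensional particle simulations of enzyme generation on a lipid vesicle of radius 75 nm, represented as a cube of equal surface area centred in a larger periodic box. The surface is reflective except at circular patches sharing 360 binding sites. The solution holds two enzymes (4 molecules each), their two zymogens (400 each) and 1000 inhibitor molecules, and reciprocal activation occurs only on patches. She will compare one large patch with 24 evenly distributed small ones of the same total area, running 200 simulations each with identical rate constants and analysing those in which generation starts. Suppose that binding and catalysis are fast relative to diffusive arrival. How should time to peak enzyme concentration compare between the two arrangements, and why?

When binding and catalysis are fast, enzyme generation is limited by how quickly zymogens diffuse to the patches. A patch depletes the solution around it, and its diffusive capture rate scales with its radius rather than its area. For an isolated absorbing disc on a reflecting surface, that rate is 4Dac, where D is the diffusion coefficient, a the radius and c the bulk concentration.

Dividing one patch into 24 of the same total area reduces each radius by a factor of √24, so the summed radius increases about 4.9-fold. Neighbouring patches compete for the same molecules, making the actual gain in delivery smaller, but it remains substantial. Each small patch still has 15 sites, enough to hold enzymes and zymogens together for reciprocal activation.

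Could the cube's edges and corners distort this comparison? A cube with this vesicle's area has sides of about 109 nm. If fully absorbing, it would capture molecules like a sphere of radius roughly 72 nm, only about 4% below the real vesicle's rate. Patches near edges are somewhat more accessible, but these local differences are modest beside the gain from subdivision, and both arrangements use the same cube. The shape will not reverse their order.

The 24 small patches should therefore reach peak enzyme concentration sooner. They capture the few starting enzymes earlier and receive zymogens faster, so the positive feedback between the two enzymes builds more rapidly. The peak occurs when zymogen depletion brings production down to the rate of inhibition, and faster conversion brings that point forward. It should also be higher, since the inhibitor has had less time to act. With only four molecules of each enzyme initially, individual runs will vary and the distributions may overlap, but among runs that start, the mean time to peak should be shorter with the distributed patches.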